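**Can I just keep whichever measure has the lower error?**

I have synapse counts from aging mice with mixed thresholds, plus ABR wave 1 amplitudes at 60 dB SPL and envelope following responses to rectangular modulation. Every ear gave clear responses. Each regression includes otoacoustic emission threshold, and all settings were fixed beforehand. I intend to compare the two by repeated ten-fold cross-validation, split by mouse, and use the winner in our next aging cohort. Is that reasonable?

Yes, you can read that comparison in the ordinary way. Such rankings become misleading when mice with widespread loss have their ABR measured only at 80 dB SPL. Wave 1 predicts counts less well up there, so the envelope response can appear superior simply because of the level chosen for its competitor. Your amplitudes were collected at 60 and were measurable throughout, so that handicap is absent.

Run both regressions through identical splits, calculate root-mean-square error on the withheld mice, and look at the difference and its uncertainty. Make sure the preferred model also beats an intercept alone and emission threshold alone. Plot its residuals against threshold and frequency to see whether it fails in particular ears.

A near tie would be unsurprising, in which case keep whichever recording is easier on your rig. If one is convincingly ahead, use it for your colony. Just describe it as the better predictor, since hair cell function and synapses decline together and lower error cannot establish that a measure is more specific to synapses.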